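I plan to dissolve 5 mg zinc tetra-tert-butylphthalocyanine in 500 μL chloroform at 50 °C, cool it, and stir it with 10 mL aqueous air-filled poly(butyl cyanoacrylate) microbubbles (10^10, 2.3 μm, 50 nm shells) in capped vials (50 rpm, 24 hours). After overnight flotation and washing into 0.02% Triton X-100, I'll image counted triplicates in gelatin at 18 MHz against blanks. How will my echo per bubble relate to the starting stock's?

I first want to know what this kind of loading relies on. Swelling a polymer with solvent to let dye in works well for solid or crosslinked beads, which hold their shape while softened. These shells are uncrosslinked poly(butyl cyanoacrylate), only 50 nm thick, and they must stay rigid to hold an air core against surface tension. Chloroform is a good solvent for that polymer.

Is there enough to matter? Water dissolves roughly 8 mg of chloroform per mL, so 10 mL takes up only about 55 μL of the 500 μL. Most remains as a separate phase, keeping the water saturated for 24 hours in a capped vial. Meanwhile, I estimate 0.8 cubic micrometres of polymer per bubble, or about 8 μL altogether. That is roughly a fiftyfold excess of liquid solvent over shell. The bubbles float and the chloroform sinks, but stirring and transport through the water will still bring them together. I would expect shells to swell and soften, with many collapsing, merging or dissolving.

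I could worry about a shift in diameter or shell thickness, but finding both unchanged would not reassure me, because a plasticised or reorganised shell has different stiffness and damping at the same dimensions. Flotation then selects whatever still holds gas, and imaging equal counts hides how much was lost.

So I would not expect the stock's echo per bubble to carry over. My likeliest outcome is heavy bubble loss, with weak echoes from any collapsed particles or droplets that get counted. Gas-filled survivors could oscillate more readily and even be brighter, but the direction at 18 MHz depends on their shifted resonance and needs measuring. I would first run a chloroform-only sample beside a solvent-free stirred one, checking gas-filled yield, size and echo. To preserve the stock's behaviour, I would use a small amount of a water-miscible dye solvent that the shells demonstrably tolerate.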